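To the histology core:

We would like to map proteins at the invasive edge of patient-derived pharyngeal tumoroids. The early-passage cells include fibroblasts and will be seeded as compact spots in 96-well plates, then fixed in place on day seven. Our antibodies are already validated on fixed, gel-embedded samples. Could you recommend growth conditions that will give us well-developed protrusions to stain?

Antibody performance in gel would normally be our first question, but your validation answers it.

A spatial map also needs the specimen to keep its geometry until fixation, and yours contains cells that exert considerable traction. When such cells take hold of a fibrous scaffold, they can compress it and rearrange everything inside.

For that reason, please don't add collagen I to encourage protrusions. Fibroblasts in these cultures contract it, probably via integrins, and can ruin the gel by about day five. We could receive a compacted lump, in which cells squeezed together would look like natural neighbours at an invasive edge.

We recommend 4 mg/mL Matrigel with nothing blended in, and a medium that promotes invasion. Grow the cancer-associated fibroblasts to 80–90% confluence in DMEM/F12 with 10% serum. Centrifuge and filter their medium, then combine it with an equal volume of complete Endothelial Cell Growth Medium 2. For each well, set 30 µL of gel for two hours, top it with 10 µL, and inject 5,000 cells in 5 µL before the top layer sets. Feed with the mixture until fixation.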